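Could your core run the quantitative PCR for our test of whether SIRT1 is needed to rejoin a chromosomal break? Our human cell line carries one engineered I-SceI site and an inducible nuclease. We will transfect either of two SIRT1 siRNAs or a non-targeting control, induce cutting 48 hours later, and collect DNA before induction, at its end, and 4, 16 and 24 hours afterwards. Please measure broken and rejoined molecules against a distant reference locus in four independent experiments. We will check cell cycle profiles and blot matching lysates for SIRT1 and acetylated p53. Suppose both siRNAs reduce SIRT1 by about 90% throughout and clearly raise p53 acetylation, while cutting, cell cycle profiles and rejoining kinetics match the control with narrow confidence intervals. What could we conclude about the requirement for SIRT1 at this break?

A negative result is only useful if the assay could have shown a defect, and yours is well placed to. Matched cutting means the cultures start with the same repair task, matched cell cycle profiles make a shift in available pathways less likely, and the time course should catch a delay that a single late sample would miss. Measuring both broken and rejoined molecules against a distant locus also helps, since ends that were degraded would not be mistaken for ends that were joined. Small junction errors could pass unnoticed, but your question concerns rejoining rather than its accuracy.

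The knockdown is convincing too. Two siRNAs agree, depletion lasts throughout, and increased p53 acetylation shows that SIRT1 activity has really fallen. With narrow intervals, I would accept that these cells rejoin the break normally with a tenth of their usual SIRT1.

How much SIRT1 would one break need? Your blots average over the whole lysate, whereas repair happens at a single site, and SIRT1 is an enzyme that can be recruited to damaged chromatin. The remaining tenth could be too little to keep p53 deacetylated across the nucleus and still be ample to supply that site. The amount working there would be far too small to affect a blot. In that case you would get exactly these results even if SIRT1 were essential for the reaction. You would also get them if it played no part, and agreement between two siRNAs leaving the same residue cannot tell you which is true.

We can run the PCR as designed, and you could confidently report that roughly 90% depletion does not measurably alter rejoining at this break, using your intervals to state the largest effect compatible with the data. I would stop short of saying that SIRT1 is not required, which remains open. If you need that stronger statement, repeat the assay in a verified SIRT1 knockout of this line, where there is no residual enzyme for the break to recruit.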